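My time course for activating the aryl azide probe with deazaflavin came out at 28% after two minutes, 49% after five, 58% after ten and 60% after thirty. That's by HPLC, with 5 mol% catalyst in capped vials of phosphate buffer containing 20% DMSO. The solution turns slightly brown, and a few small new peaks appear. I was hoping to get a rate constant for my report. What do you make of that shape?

The reaction is stalling at about 60%, most likely because the catalyst is being deactivated. Your points fit a first-order approach to that plateau, with an apparent rate constant of about 0.33 per minute. That number may largely describe how fast activity is lost, so don't report it as the rate constant for azide activation.

The browning and small peaks are typical of aryl nitrene byproducts, which can attack the catalyst, quench it or absorb the light. Your solvent may contribute too, since illuminated deazaflavin oxidises DMSO to dimethyl sulfone and decomposes faster as a result. Less likely, a product is coeluting with the azide and hiding further conversion, so check that peak's UV spectrum.

To find out, split a ten-minute reaction, add another 5 mol% catalyst to one half and irradiate both again. Renewed conversion points to catalyst loss. Little change suggests screening or quenching, especially if absorbance at the lamp wavelength has risen, and a fivefold dilution should help. How much 20% DMSO matters is uncertain, so also try about 2%, if the azide stays dissolved, and use that if the plateau rises.

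For a better number, run separate vials in triplicate for 0, 10, 20, 30, 45 and 60 seconds, with an internal standard and dark and catalyst-free controls. Plot the natural log of the fraction remaining against time, and expect an initial rate constant near 0.2 per minute in your present mixture. If the report is due now, give the apparent constant together with the plateau, solvent and lamp settings, noting that it rests on four points.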